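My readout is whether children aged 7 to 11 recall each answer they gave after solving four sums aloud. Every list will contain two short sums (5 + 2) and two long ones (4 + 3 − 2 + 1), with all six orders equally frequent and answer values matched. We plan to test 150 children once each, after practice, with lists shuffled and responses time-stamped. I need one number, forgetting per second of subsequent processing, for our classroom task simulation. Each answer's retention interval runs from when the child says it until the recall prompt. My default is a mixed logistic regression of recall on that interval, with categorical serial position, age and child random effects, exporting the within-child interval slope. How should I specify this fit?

Let's see where the interval's variation comes from once serial position is in the model. Suppose a short sum takes three seconds and a long one eight. At a given position, the interval then moves in roughly five-second steps, according to how many long sums follow. The last answer contributes almost no variation.

But every list has exactly two long sums. If the first is short, about 19 seconds follow, and if it is long, about 14. So longer intervals go with answers that came from short sums, and the same holds more weakly at positions two and three. Would an answer's own sum affect recall? It easily could, since a long sum produces competing intermediate totals, or perhaps a better-encoded answer. Matching values and shuffling lists remove neither effect.

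How much would that matter? Across the six orders, about 60% of any such effect would be absorbed into each five-second step. A long-sum penalty of 0.4 logits would shift the slope by about 0.05 per second, enough to halve a true slope of −0.1. Natural timing variation would dilute that, but your default needs the answer's own sum length.

Is anything left to estimate after adding it? At positions two and three, the same kind of sum can still be followed by different numbers of long ones, which preserves about half the designed variance. Could we adjust for preceding long sums too? Preceding, own and subsequent long sums always total two, so that would remove all the designed variation and leave only fluctuations in the child's speed. We therefore have to assume that earlier difficulty has little carry-over.

Slower children may also remember less, and a random intercept alone won't keep that out of the slope, so the interval needs centring within child.

I'd fit recall on child-centred interval in seconds, the child's mean interval, age, and categorical position interacting with own sum length, with random child intercepts and interval slopes, plus an intercept for each child's list. Export the within-child interval coefficient with its confidence interval, as the change in log-odds of recall per second of subsequent processing, and note in the simulation that it assumes no carry-over from earlier sums.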